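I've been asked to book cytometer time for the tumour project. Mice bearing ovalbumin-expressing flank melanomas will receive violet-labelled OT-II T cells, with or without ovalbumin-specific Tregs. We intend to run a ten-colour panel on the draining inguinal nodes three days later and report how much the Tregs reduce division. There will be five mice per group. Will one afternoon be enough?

It would cover those tubes, but they sample only the place where the product is made, and this product gets shipped out. When export differs between groups, the more productive source can hold less. Metabolite screens run into this: the compound that reproduces a drug's effect can fall inside treated cells, possibly because it is secreted, and so gets overlooked.

For us the exports are divided T cells. Control nodes may send theirs away while nodes with Tregs keep them, and I could end up reporting that Tregs stimulate division. Correcting for precursor numbers wouldn't help, since the calculation knows nothing of departed cells.

Antigen-specific Tregs do appear both to retain responders and to curb their division, which can leave a day 3 node with higher counts and dimmer dye despite suppression. That rests on one infection model, so I need to see whether tumours behave similarly. I'll book a responder-only pilot spanning first divisions, splenic arrival and the fall in node counts, then three consecutive sessions, pencilled in for days 3 to 5. Each needs five mice per group, with counting beads and dye profiles for draining node, spleen and tumour, plus a non-draining node. That's forty samples a day, all to be read together before I quote any suppression.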